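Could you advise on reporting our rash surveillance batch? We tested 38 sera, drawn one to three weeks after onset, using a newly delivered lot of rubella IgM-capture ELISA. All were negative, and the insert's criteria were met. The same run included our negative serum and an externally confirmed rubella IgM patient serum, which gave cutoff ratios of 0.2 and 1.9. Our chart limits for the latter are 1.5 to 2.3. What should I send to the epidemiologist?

Send the 38 results as rubella IgM not detected.

A wholly negative batch on an unfamiliar lot needs further work when nothing in the run has tested the antigen and detection antibody. Some manufacturers supply biotinylated IgM controls, which attach to the well and bind the streptavidin-enzyme by themselves. Such controls can pass on a plate that is incapable of finding a patient's antibody.

Your externally confirmed serum settles that question. Its signal depends on IgM capture, rubella antigen, detection antibody and enzyme all functioning together. At 1.9, it is positive and in the middle of its established range. It is also close enough to the cutoff to be informative about a partial loss of sensitivity. Your negative serum behaved properly too, so these results call for no repeat testing or reagent troubleshooting.

Add the control values and lot number to your chart, and issue the usual line list with onset and collection dates. The epidemiologist can then classify the cases under the normal surveillance rules and consider other causes of rash.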